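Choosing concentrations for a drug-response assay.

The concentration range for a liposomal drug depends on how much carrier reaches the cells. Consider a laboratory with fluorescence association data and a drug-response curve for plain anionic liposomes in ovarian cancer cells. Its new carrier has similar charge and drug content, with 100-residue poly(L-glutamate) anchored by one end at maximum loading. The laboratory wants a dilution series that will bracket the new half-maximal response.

Measure carrier association first, because reusing the old range could miss the response. Dense poly(L-glutamate) grafts can lower association about tenfold, whereas adsorption over poly(L-arginine) can raise it similarly. These estimates come from one cell line, and grafted hyaluronan can increase uptake in CD44-rich cells.

In the assay cells, calculate r as coated divided by bare signal at equal, subsaturating doses, correcting for autofluorescence and brightness. Extend the series to cover 1/r times the old midpoint, provisionally tenfold higher. Include drug-free carrier controls, and confirm potency directly, since association does not guarantee drug release.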